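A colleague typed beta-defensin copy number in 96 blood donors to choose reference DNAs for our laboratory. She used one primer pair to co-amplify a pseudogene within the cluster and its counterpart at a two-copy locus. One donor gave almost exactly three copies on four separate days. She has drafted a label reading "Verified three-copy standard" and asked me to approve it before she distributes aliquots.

The label should read "3 detected, 4 not excluded" for now. All four runs used the same primers, so they share the same blind spot. Pseudogenes often carry uncatalogued variants, and one under a primer can hide a whole copy, giving a perfect three every time. She should measure several other sites in the repeat, preferably in functional genes, by multiplex ligation-dependent probe amplification. If those also give three, I will approve "verified." If they give four, she should clone and sequence across the original primer sites to find the cause.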